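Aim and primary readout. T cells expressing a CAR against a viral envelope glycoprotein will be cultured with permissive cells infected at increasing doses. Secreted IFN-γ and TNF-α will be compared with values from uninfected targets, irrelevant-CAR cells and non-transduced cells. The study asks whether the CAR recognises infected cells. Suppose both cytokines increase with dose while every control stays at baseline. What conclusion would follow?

This pattern will be reported as a CAR-dependent response to infected cells, free virus or both. The antigen is also on particles, and the listed controls would be negative under either trigger. Virions alone activate mouse T cells carrying the M11 CAR against murine cytomegalovirus glycoprotein B in vitro, so our construct will be checked for this property.

In wells without targets, 50,000 specific-CAR, irrelevant-CAR or non-transduced cells will receive medium or purified virions at a multiplicity of 0.5–8 for 24 hours. Anti-CD3 and anti-CD28 at 1 μg/mL will provide the positive control. A virion response restricted to the specific CAR will show that cell-free antigen suffices. Cell-free supernatants from infected and uninfected targets, collected over the coculture interval, will test whether our cultures release enough, although a negative result will not exclude virions concentrated near cells.

Cell recognition will be assessed by surface staining, responses to virus-free antigen-expressing targets and specific lysis. Only lysis tests the CAR against infected cells. We will claim infected-cell recognition if staining and specific lysis both support it.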